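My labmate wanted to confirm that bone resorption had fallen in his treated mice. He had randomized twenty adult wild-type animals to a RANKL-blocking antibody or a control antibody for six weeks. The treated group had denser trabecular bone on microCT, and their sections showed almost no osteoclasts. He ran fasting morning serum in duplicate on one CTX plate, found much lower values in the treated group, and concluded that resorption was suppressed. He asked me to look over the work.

His reading is sound. Serum CTX becomes untrustworthy when dense bones carry plentiful osteoclasts. In those animals it can be high even though the cells barely resorb, probably because there are so many of them, and the call requires a direct assay in culture. His treated mice have almost no osteoclasts, as expected when RANKL is blocked. There is no large population of ineffective cells to inflate the marker, so the ordinary analysis can go ahead.

1. He should confirm that both groups were fasted for the same period and that their samples were stored alike, since feeding and time of day affect CTX.
2. He should check that the standard curve and kit controls meet the manufacturer's criteria, and repeat any sample whose duplicates disagree beyond the laboratory's usual limit.
3. He should flag readings below the quantification limit and state how they were handled. Dropping them would remove the most strongly suppressed animals and understate the effect.
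4. He should average the duplicates so that each mouse contributes one value, and plot all the animals by group.
5. He should compare log concentrations with Welch's t-test, then convert the difference and its 95% confidence interval back into a treated/control ratio. If many readings are too low to quantify, a rank-based comparison is more suitable.
6. He should present that result beside the osteoclast counts and bone volumes, so that readers can see that the three measurements agree.

If the plate passes its checks and the comparison supports a decrease, he can report that treatment reduced overall resorption. Spleen cultures are unnecessary for that conclusion. Any further statement about bone formation would need its own measurement, such as calcein labeling, but the data in hand answer the question he asked.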